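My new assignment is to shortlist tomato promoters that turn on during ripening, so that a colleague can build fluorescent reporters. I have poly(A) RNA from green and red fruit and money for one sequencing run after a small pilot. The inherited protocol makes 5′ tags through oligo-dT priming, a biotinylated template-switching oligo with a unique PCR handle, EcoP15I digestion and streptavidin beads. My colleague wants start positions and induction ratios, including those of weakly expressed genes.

Ranking weak promoters takes plenty of mapped tags, so my shortlist depends on library purity. With biotin on the switching oligo alone, I risk spending reads on byproducts containing the oligo-dT primer. Filtering afterward will not buy that depth back.

My key decision is therefore to put 5′ biotin-TEG on both oligos, including during the three or so cycles that make double-stranded cDNA. It may work by hindering template switching at the primer's own end. I am comfortable capturing some poly(A)-end fragments, because exponential amplification requires the handle they lack. The benefit has never been well quantified, so I will search the untrimmed pilot reads for the primer in both directions.

Next I will locate tag peaks and extend incomplete gene annotations to include them, avoiding same-strand neighbors. Expression is one million times a gene's tags over total mapped tags, with no length adjustment. I will rank by the red-to-green ratio, flag internal EcoP15I sites that could skew counts, and verify the leading candidates by qRT-PCR before passing on their coordinates.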